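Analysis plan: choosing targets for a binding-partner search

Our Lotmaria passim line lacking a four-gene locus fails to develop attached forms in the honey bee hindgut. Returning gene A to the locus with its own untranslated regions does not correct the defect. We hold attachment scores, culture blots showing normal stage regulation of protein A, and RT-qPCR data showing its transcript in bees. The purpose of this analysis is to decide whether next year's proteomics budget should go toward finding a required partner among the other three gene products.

A partner search assumes that protein A is present in the bee and cannot do the job alone. Our data do not establish its presence. Trypanosomatid expression is controlled largely after transcription, so correct regulation in culture and RNA in the insect can coexist with undetectable protein in the insect. Evidence for this is limited to one Leishmania locus, so we will check our line directly.

1. We will infect bees in parallel with wild type, the deletion, the A add-back and a whole-locus add-back, matched for copy number where possible. The locus will retain its order and spacing, since a reassembled version may not rescue.
2. We will dissect hindguts when wild type expresses A, adding a time before the lines diverge if A appears that early.
3. We will immunostain gut-derived cells and cultured add-back cells with identical settings. Incubation in sugar medium or gut homogenate will not replace infection.
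4. Gut-derived deletion cells will define background. We will assign stages by morphology without viewing the A channel, then record intensity, location and the positive fraction within each stage.
5. The add-back will pass only if A appears at the expected stage and location, at levels comparable to the rescuing whole-locus line. RNA results will serve only to diagnose failures.

If the add-back passes and the whole locus rescues, we will conclude that A alone is insufficient in this background and fund the search, recognizing that the missing contribution need not be a binding partner.

If A is absent from stages that express it in controls, we will redesign the construct first. If the cells never reach those stages, we will record that the absence may be either cause or consequence of arrest. In both cases, or if staining is unavailable, sufficiency will be reported as unresolved and the spending deferred.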